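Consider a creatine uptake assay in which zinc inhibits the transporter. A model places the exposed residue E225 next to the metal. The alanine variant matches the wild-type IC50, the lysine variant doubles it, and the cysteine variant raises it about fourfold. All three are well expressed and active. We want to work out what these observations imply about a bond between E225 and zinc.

Each substitution both removes and introduces something, so, schematically,

observed change = effect of losing glutamate + effect of its replacement.

Alanine introduces little, so its silence puts the first term near zero. The other shifts therefore probably reflect the second term. Lysine's long-range charge and cysteine's new contacts can supply that term without any native bond, so neither validates one.

A dispensable ligand could also give zero. We must therefore question the model, mutate alternative residues and seek a zinc-bound structure. Experimental support is mixed, so check this inference against measured distances.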